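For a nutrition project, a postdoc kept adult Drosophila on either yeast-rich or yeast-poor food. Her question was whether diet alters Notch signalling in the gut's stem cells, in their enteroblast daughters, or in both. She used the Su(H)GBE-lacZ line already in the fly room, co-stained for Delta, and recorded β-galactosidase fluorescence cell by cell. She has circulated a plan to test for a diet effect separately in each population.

The enteroblast comparison is reasonable, but the stem cell comparison needs new flies. Resting stem cells signal through Notch at a level that Su(H)GBE-lacZ does not detect. A diet could eliminate that activity and still appear to do nothing, because she would be comparing background with background.

I recommend repeating both diets with E(spl)mβ-lacZ, borrowed from another laboratory if necessary. She should expect intense enteroblasts and, generally, faint but detectable Delta-positive stem cells. Each diet needs its own reporter-free flies, since food can affect gut fluorescence. For every cell, she should take the mean within an eroded three-dimensional mask and deduct the median for reporter-free cells of the same type and diet, retaining even the smallest values.

Before interpreting a difference, she must show that adult-only Notch RNAi abolishes the stem cell signal, using controls at the same temperature and reporter dosage. Finding signal in normal stem cells far from bright enteroblasts will argue against spillover. The reporter has only qualitative support, so her conclusions should concern the direction of any change.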